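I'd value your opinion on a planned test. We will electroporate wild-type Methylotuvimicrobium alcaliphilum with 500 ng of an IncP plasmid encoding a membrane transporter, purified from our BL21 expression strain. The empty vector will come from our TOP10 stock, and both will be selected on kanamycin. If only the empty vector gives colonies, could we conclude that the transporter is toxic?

No, because your two DNAs differ in where they were made as well as in what they encode. Each producer leaves its own methylation pattern, and a recipient can treat those patterns very differently, perhaps because the marks protect sites it would otherwise cut. BL21 naturally lacks Dcm, whereas TOP10 has it. A harmless transporter could therefore look lethal.

For M. alcaliphilum, electroporate plasmid from Dam⁺ Dcm⁺ E. coli. DNA from Dcm⁻ hosts can give no colonies at all, and BL21 is suspect by its genotype. Remake the construct in TOP10, pulse a full microgram of each plasmid (500 ng can give few or no colonies) beside a no-DNA control, and repeat about three times. Only a persisting difference would point to the construct. If both establish poorly, consider a recipient cured of its native plasmid, which may separately hinder IncP vectors.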